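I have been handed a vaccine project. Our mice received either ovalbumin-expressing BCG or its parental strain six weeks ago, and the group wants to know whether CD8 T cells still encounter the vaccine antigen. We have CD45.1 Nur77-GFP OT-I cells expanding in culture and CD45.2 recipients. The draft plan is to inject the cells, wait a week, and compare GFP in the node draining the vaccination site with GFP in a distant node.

I should let cell division decide this, with the parental-vaccinated mice as my baseline. A week after transfer, expanded cells can show the same GFP with or without antigen, even when their proliferation differs severalfold. The evidence for that is narrow and comes from Toxoplasma, so I will record GFP and see whether it separates my two groups.

I will label the cells with CellTrace Violet just before intravenous transfer. On day seven I will gate on CD45.1, since heavily divided donors lose their dye, and set the fully diluted gate on unlabelled host CD8 cells. For each sample, F = 100 × fully diluted donors / all donors. For each node type, I will subtract the parental mean from the ovalbumin mean, treating experiment as a block. A reproducibly positive difference means antigen-dependent stimulation.

The distant node cannot be my negative control, because antigen or divided cells could reach it too. If the group wants to know where recognition happened, I will need an earlier harvest or an egress block after homing.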